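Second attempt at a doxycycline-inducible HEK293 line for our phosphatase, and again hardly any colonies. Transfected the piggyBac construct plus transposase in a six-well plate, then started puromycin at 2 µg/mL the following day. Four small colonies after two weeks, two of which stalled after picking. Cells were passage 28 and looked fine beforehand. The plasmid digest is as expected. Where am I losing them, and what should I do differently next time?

My best bet is poor delivery or transposition, since piggyBac should give hundreds of colonies.

1. Check delivery with GFP, aiming for over 60% at 48 hours. Use fresh cells at 70% confluence, with 2 µg transposon and 0.5 µg transposase per well.
2. Compare colonies with and without transposase. If they are similar despite good transfection, replace the transposase prep and sequence the transposon ends.
3. Selection may be too harsh. Wait 48 to 72 hours, split, and use the lowest dose that kills untransfected cells within four days, often 0.5 to 1 µg/mL. Check that resistance is constitutively expressed.
4. If the empty vector works, suspect leaky phosphatase toxicity. Use tetracycline-free serum, then a tighter promoter if needed.

Run these comparisons together, and expand a pool before cloning.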